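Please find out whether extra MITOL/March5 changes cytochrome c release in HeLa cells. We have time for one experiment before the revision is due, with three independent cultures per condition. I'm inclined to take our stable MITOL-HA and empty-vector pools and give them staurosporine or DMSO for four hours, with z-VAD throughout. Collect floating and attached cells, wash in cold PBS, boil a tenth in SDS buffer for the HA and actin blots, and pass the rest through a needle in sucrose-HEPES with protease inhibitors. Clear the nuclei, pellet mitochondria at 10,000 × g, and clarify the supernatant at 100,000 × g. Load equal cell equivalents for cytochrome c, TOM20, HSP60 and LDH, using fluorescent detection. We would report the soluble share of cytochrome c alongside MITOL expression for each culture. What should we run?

My soluble share only means release if the two fractions fairly represent the cytochrome c that was in the cells. Some could escape into the medium from dying cells, but four hours with z-VAD should leave plasma membranes largely intact, and I am collecting the floaters. The inhibitor should not hide release itself, which occurs upstream of caspases after staurosporine.

The needle could spill cytochrome c from healthy mitochondria. Soluble HSP60 would expose gross rupture, and each pool's DMSO sample would show damage limited to the outer membrane, so that seems covered. Unbroken cells remove both compartments together, which should mostly cost me signal. The 100,000 × g pellet probably takes little, since small membrane fragments should retain little cytochrome c.

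The nuclear pellet bothers me more. Mitochondria that are elongated or clustered around the nucleus can sediment with it while their cell's cytosol stays in the supernatant. MITOL acts on fission and fusion proteins, so my two pools might lose different amounts there. Losing half the mitochondria would turn a true soluble share of 20 percent into 33 percent, with perfectly clean fraction markers. I do not know that this will happen, but I have no second experiment in which to find out. Fortunately, the tenth I boil beforehand records what I started with, including any change MITOL makes to total cytochrome c or mitochondrial content.

I will run the experiment as planned, but load that whole-cell sample beside its fractions, at equal cell equivalents, on the cytochrome c and marker blots. If HSP60 and TOM20 recovery is similar between pools, I will report the soluble share as intended. If it differs, I will report soluble over whole-cell cytochrome c, corrected for LDH recovery.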